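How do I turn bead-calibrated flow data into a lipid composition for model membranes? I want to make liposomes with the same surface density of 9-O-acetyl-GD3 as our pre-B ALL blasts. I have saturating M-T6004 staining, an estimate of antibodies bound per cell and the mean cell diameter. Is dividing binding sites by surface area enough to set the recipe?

That calculation treats every binding site as a ganglioside, and you cannot assume that for these cells. M-T6004 and the related clone D1.1 bind a whole series of proteins in pre-B ALL lysates. One runs near 100 kDa and contains sialylated nucleolin, and another runs near 75 kDa. Nobody can give you a reliable correction factor for their share of surface staining.

Base your recipe on a lipid measurement. Extract a counted sample, skip any alkaline cleanup because it removes O-acetyl groups, and quantify 9-O-acetyl-GD3 against standards by mass spectrometry or thin-layer immuno-overlay. Divide moles of ganglioside by total moles of membrane lipid. Whole-cell extracts include internal membranes, so use a plasma membrane fraction if possible, and make liposomes spanning a range around your estimate.

The protein pattern has not been widely mapped across lines. You can check yours by blotting a lysate made in 1% Triton X-100 at pH 7.4 with M-T6004. Enough 9-O-acetyl sialic acid stays on proteins during SDS-PAGE and transfer to remain detectable.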